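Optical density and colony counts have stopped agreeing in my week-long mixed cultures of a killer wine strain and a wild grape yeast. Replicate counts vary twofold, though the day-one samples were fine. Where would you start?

I'd start with clumping, since ageing cultures often flocculate and a clump gives only one colony.

1. Check a sample under the microscope. If it is clumped, wash and vortex in 50 mM EDTA at pH 8, then compare counts with an untreated aliquot. Brief, gentle sonication helps if clumps persist.
2. Rule out settling by resuspending the whole culture and mixing immediately before every transfer.
3. Stain with methylene blue. Cells killed by toxin or ethanol still scatter light, which would explain the mismatch, though not scatter between plates from one sample.

Dilute to an OD below about 0.5 for reading, and aim for 30 to 300 colonies per plate. To follow the competition, rely on dispersed counts on WL agar, after checking that your strains look different on it.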